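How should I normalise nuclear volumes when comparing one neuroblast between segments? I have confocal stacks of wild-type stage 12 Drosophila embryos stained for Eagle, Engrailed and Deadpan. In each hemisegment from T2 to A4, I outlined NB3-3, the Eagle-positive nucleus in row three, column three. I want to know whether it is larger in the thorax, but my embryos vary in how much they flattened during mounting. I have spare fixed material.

You picked row three, column three in T2 and T3, where that position belongs to a different cell. Thoracic hemisegments have five Eagle-positive neuroblasts at this stage, against four in the abdomen, counting the NB6-4 glioblast. The extra one, provisionally called NB3-4, sits where you expected NB3-3, which lies one place further laterally. No normalisation will repair a comparison between different cell types.

Stain your spare embryos with Msh (Drop) added, since Eagle and Engrailed cannot separate these neighbours. Set aside the Engrailed-positive NB6-4 and NB7-3. Of the three thoracic cells left, outline the Msh-negative one, which is NB3-3. Its Msh-positive medial neighbour is NB3-4, and the Msh-positive cell anterolateral to it is NB2-4. In the abdomen, take the Msh-negative cell of the remaining two.

Evidence for the fifth cell is still limited, so note how often you can see it. Then calculate a thoracic-to-abdominal volume ratio within each embryo, and use embryos as your replicates.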